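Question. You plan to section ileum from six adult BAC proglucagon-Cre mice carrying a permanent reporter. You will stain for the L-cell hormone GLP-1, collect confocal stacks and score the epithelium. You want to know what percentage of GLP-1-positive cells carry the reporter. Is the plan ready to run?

Model answer. A supposedly specific label is being examined only in its intended population. Such labels can include strangers and inflate a count, as when other bacteria turn a water test for Legionella positive. Indeed, this driver also labels hormone-negative mesenchymal cells in villus cores after birth. A claim about specificity or a knockout phenotype would therefore require vimentin and α-smooth muscle actin stains, with the lamina propria scored too.

To distort a result, however, the extra cells must enter the calculation. This question concerns coverage, and both its numerator and its denominator contain only GLP-1-positive cells. Hormone-negative stroma enters neither, however abundant it is. Run the plan as written, dividing reporter-positive GLP-1 cells by all GLP-1 cells for each mouse.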